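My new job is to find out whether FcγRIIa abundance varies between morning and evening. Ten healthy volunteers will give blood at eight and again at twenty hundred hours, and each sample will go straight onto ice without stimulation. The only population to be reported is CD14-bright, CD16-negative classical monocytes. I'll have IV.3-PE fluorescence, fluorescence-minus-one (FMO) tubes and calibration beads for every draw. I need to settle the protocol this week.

Does IV.3 need any help with specificity here? At the concentrations used for counting, it also binds FcγRIIb on B cells, and it can overstate FcγRIIa on cells with appreciable FcγRIIb. If I were reporting B cells or non-classical monocytes, I would first add unlabeled 2B6 N297Q at 10 µg/mL. I'd also stain with and without it, since the effect isn't consistent across labs.

But my gate holds resting classical monocytes from healthy people. Their FcγRIIa far outnumbers their FcγRIIb, and 2B6 leaves their IV.3 staining unchanged. Whatever binds to B cells in the same tube falls outside that gate.

That leaves the ordinary work. I'll titrate IV.3 to its plateau, apply Fc block on ice and stain at saturation. I'll keep the CD16 boundary tight and use the same antibody lot and instrument settings at both times of day. After subtracting FMO and converting with the beads, I'll take each volunteer's evening count minus their morning count. I'm going ahead with IV.3 and no 2B6.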